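Dear colleague,

When repeated protease harvests from heart tissue in serum-free medium yield fewer cells, it is tempting to call the tissue exhausted. Yet cells still emerge. The enzyme has probably removed the dish's fibronectin coating, leaving them nothing to grip.

Similarly, a yeast protein can form visible clusters in mild heat yet be missing from the granules spun out of broken cells. Its attachment probably fails during breakage, while sturdier markers stay. In both cases, collecting one thing seems to dislodge another, and biology gets the blame. Now consider your plan.

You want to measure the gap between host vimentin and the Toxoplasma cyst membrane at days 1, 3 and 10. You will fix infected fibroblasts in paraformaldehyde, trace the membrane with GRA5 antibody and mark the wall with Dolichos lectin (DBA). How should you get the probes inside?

Letting them in means partly dissolving the structure that holds your reference. Detergent stands where the protease stood, GRA5 is the vulnerable coating, and DBA is the reassuringly sturdy marker. You could lose outlines and believe that GRA5 had moved inward.

The particular fact to learn is that sensitivity rises with cyst age, until even 0.01% saponin in the staining buffers strips GRA5. Unlike a coating, it cannot be reapplied. Use 0.01% saponin once for 10 minutes, then work without detergent. Since DBA then misses walls at days 1 to 3, add companion coverslips at every age, with continuous saponin for day-3 walls and 0.2% Triton X-100 for day-1 walls.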